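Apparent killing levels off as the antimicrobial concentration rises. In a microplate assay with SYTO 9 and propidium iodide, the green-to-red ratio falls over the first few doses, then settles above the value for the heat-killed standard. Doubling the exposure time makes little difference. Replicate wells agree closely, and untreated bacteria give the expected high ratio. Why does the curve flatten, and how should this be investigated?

My best bet is that the plateau reflects the limit of what the stain can report. Propidium iodide only enters cells with badly damaged membranes, and many antimicrobials kill without making cells as permeable as heat does. A fully killed population can therefore settle above the heated standard.

The quickest test is to plate the untreated control and three doses spanning the plateau. Neutralise or wash out the agent, spot 10 µL of tenfold dilutions, and examine the same suspensions under the microscope. The possibilities, likeliest first, are these:

- If counts keep falling or reach the detection limit while cells stay green or yellow, the stain is underreporting death. Use colony counts for potency and report the ratio as an index of membrane damage. It may understate that too: SYTO 9 can bind the cell perimeter, where propidium iodide does not displace it, so cells that have lost their nucleic acids may stay green. This may not hold for your organism and agent, so check plateau samples and both controls for hollow green rings, ideally by structured illumination microscopy, since widefield blurs them into dots.
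- If nothing grows and the cells look fully red, suspect background or interference. Read the compound with dyes alone, then add the dose series to heat-killed cells. If their ratio shifts, wash all samples in 0.85% saline before staining and subtract matched blanks.
- If counts level off and green cells sit inside clumps, or the wells contain precipitate, exposure is limiting. Disperse the cells, check solubility in your medium, and try a tenfold lower inoculum.
- If counts level off in a well-dispersed suspension, you may have a tolerant subpopulation. Regrow the survivors and treat them again. A similar curve suggests persistence, while a raised MIC indicates resistance. Exponential-phase cultures usually contain fewer persisters.

On the next plate, include mixtures containing 0, 10, 50, 90 and 100% live cells at equal density. Prepare the dead cells with 70% isopropanol for an hour, then wash them, and run your heated standard alongside to see how much the killing method moves the baseline.

Even when working well, this assay rarely distinguishes 99% from 99.99% killing, so use a plate-count time-kill experiment if you need log reductions.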